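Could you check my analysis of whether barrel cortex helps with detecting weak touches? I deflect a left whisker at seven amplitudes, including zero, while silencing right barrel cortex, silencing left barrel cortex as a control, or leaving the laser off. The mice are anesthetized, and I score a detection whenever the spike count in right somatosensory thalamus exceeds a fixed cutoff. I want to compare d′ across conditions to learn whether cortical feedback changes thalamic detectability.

Go ahead as planned. When animals report a stimulus, contralateral silencing can bias them toward "no" and ipsilateral silencing toward "yes", so bilateral trials are needed to isolate the sensory loss. Findings vary between labs, so check that in any future behavioral work. Your mice are anesthetized and your detections are spike counts, so there is no choice to bias.

Calculate d′ = z(hit rate) − z(false-alarm rate) at each amplitude, using each condition's own blanks. Compare right-sided silencing with laser-off and your left-sided control within each mouse, and confirm suppression by recording.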